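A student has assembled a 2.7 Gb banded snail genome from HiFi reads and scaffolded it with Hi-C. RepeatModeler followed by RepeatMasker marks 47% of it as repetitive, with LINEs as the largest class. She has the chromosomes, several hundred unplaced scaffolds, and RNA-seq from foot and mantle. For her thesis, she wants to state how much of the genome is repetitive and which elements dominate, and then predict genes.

**Question 1. Why might 47% be much too low?**

RepeatModeler looks for interspersed families, while the tandem search inside RepeatMasker targets short units. Long satellite arrays can escape both, leaving as much as a quarter or so of an assembly uncounted. Evidence for that scale is thin, so she must measure her own shortfall. Tandem-poor genomes and collapsed short-read assemblies may gain little.

**Question 2. How should she obtain the total and the mask?**

Her RepeatMasker run should use a RepeatModeler library built with LTR discovery, plus curated Dfam families for her clade. She then replaces interspersed repeats with Ns in a copy, so they are not counted again. The decisive step is running standalone Tandem Repeats Finder on that copy, with scaffolds in parallel:

`trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`

She tries a maximum period of 2000 in place of 500 on one chromosome, adopting it if coverage rises appreciably. She converts hits to zero-based BED and merges them, since one array can appear at several periods.

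Repeat fraction = length of the union of tandem and RepeatMasker intervals / assembly length.

The added tandem bases get their own row. For gene prediction, she applies the same union to the original assembly with `bedtools maskfasta -soft`.

**Question 3. What should she check before writing up?**

She should run an independent pipeline such as HiTE and report class ranges, because similar interspersed totals can conceal very different LINE shares. Best-guess TEclass labels for unknown families remain provisional.

She should also examine self dot plots of unmasked sequence for periodicity, and plot tandem and interspersed density separately, watching chromosome ends. Unplaced scaffolds need their own summary. Long, nearly repeat-free ones may be bacterial and need a taxonomy check before entering the denominator. Finally, the added mask should largely spare coding exons supported by her RNA-seq, as its effect on prediction accuracy is unmeasured.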